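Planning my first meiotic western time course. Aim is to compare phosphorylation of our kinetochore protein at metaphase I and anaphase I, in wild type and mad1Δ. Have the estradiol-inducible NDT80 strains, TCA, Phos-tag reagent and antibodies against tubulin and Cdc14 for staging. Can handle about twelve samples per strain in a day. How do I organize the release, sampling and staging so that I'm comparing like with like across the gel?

Match samples by measured stage, because mad1Δ may enter metaphase I later and leave it more quickly. Run a staging-only pilot first to find each strain's window.

1. Grow both strains in parallel in YPA, then resuspend in sporulation medium at OD600 about 1.9. Use 100 mL in a 1 L flask, shaking hard at 30°C.
2. After six hours, add 1 µM β-estradiol, staggering the strains by five minutes.
3. Start with samples at 0, 45, 60, 70, 80, 90, 100, 110, 120, 135, 150 and 180 minutes, shifting these according to the pilot.
4. Each time, put 5 mL straight into TCA (5% final) on ice, and fix 0.5 mL in 3.7% formaldehyde.
5. Score at least 100 cells by tubulin and DAPI staining. Metaphase I has a short spindle and one DNA mass, while anaphase I has a long spindle and separating masses. Record Cdc14 separately, because mad1Δ can release it before anaphase I, making your anaphase samples look purer than they are. If you can, check the spindle calls against bulk Rec8 loss in the pilot.
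6. Run each full series, then put the best-matched stages side by side on one gel, noting their percentages. Try 6 to 7.5% acrylamide with 25 to 50 µM Phos-tag, including a lambda phosphatase control and a parallel ordinary gel.

Keep EDTA out of samples, but soak the gel in it before transfer. Compare the shifted fraction within each lane across three independent releases. If metaphase is too brief in mad1Δ, use meiotic Cdc20 depletion to arrest both strains there.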